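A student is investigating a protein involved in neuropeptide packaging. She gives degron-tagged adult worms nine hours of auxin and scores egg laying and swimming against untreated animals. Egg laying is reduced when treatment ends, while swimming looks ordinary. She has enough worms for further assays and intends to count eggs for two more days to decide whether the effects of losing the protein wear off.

Keep testing both behaviours, and find out when each starts to fail before judging recovery.

**1. Why keep a swimming assay that showed nothing?**

Nine hours may be shorter than swimming's delay. Functions can persist well after a protein disappears, and the protein may take days to return. Swimming could therefore worsen on plain plates just as egg laying improves.

**2. Which measurements should she add?**

She should score both behaviours across about 1 to 24 hours of uninterrupted auxin, staggering starts to test adults of equal age. Neither larval timings nor the effort a behaviour demands reliably predicts the order. She should then repeat her pulse, measuring protein and both behaviours at removal and one and two days later, with age-matched controls. If low protein outlasts swimming's delay, she should anticipate a possible late decline.

**3. Would poor swimming two days later prove lasting damage?**

It would not if protein were still reduced, because swimming might require more than egg laying does. She should test reversibility with the shortest pulse that produces the swimming defect.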